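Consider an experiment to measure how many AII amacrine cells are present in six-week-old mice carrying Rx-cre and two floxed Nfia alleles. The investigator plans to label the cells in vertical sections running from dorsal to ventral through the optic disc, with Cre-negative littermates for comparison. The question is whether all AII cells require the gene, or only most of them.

Stain the remaining AII cells for NFIA before interpreting them. In the colony where this cross is characterised, large nasal areas lose NFIA completely, while AII cells persisting elsewhere still make it. A central dorsoventral section therefore misses the best-deleted tissue, and its survivors can look misleadingly independent of the gene. Mark the nasal side and compare regional NFIA loss in co-stained wholemounts. If deletion is more complete nasally, separate nasal counts against position-matched controls are worth trying first, alongside pooled counts. Report NFIA-positive survivors as cells that retain the protein.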